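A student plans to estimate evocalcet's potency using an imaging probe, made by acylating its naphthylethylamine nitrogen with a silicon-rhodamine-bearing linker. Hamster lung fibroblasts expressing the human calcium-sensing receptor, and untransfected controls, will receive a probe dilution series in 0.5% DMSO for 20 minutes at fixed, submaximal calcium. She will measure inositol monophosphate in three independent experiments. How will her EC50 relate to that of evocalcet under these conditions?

The probe can stand in for evocalcet only if labelling preserves the interactions that make the drug work. Evocalcet is a positive allosteric modulator that binds within the transmembrane bundle of the calcium-sensing receptor. Its naphthylethyl group sits deep in the pocket, while the adjacent secondary amine, when protonated, forms a salt bridge with Glu837 and a hydrogen bond with Gln681. This basic amine is central to the activity of the arylalkylamine calcimimetics.

Acylation converts that nitrogen into a tertiary amide, which is neutral and has no N-H to donate. Both interactions are compromised, and the planar amide also changes the local shape. The remaining pyrrolidine nitrogen is a weakly basic arylamine in the wrong position to substitute. Since about 1.4 kcal/mol of binding energy corresponds to a tenfold change in affinity, losing this anchor could readily cost orders of magnitude.

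The bulk of the linker and dye is a second concern. A large label can be tolerated when its attachment point leads out towards solvent, as the carboxylic acid end of evocalcet plausibly does. Here it branches from the buried core of the ligand, where there is little room, so it is likely to compound the loss. Untransfected cells will expose receptor-independent signals, but cannot correct for the probe being a much poorer ligand.

Her EC50 will therefore not estimate that of evocalcet. The likeliest result is little or no inositol monophosphate above the calcium-only baseline at usable concentrations, leaving no EC50 to fit. Any curve that does appear should lie far to the right, by a hundredfold or more as a rough estimate. She should measure potency with unmodified evocalcet at the same calcium concentration, since this assay needs no fluorescent ligand. If an imaging probe is also wanted, she should attach the linker through the carboxylic acid, preserve the amine, and compare that conjugate directly with the parent drug.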